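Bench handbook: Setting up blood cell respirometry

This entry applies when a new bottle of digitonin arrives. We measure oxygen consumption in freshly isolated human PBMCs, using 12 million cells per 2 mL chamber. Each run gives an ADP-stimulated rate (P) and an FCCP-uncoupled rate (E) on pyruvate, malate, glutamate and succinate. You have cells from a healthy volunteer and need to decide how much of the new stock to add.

Choose the dose at which complete runs give high, nearly equal E and P.

1. Test 2, 3, 4, 5 and 6 µg/million cells in separate chambers. Titrating to maximal respiration with succinate and ADP misleads, because the response is biphasic and peaks at an overdose.
2. Subtract the rate remaining after rotenone and antimycin A, since it is not respiratory chain activity.
3. Compare rates as well as ratios. Too little digitonin restricts ADP entry, lowering P. Too much lowers E first, then both.
4. Confirm with another donor, because this guidance rests on limited evidence.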